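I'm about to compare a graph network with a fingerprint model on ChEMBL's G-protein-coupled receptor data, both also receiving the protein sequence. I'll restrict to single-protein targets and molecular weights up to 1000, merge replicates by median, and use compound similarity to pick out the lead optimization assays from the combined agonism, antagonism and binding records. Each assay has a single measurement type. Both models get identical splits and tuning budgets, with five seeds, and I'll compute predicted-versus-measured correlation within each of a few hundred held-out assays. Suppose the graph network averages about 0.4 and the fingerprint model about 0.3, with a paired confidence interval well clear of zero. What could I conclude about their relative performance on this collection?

The first thing I notice is that agonism, antagonism and binding records share one collection. They measure different things, and a compound can bind tightly while barely activating the receptor, so I would ask whether mixing them could manufacture a gap between the models.

That would be a real danger if you calculated one correlation across all records, because a model could score well just by learning offsets between assay types. But you calculate it within each assay, and each assay has one measurement type, so those offsets drop out. Mixed training labels may make learning harder, but both models get the same labels and are scored on the same held-out assays. If one copes better with the mixture, that is part of its performance on this task. The advantage could be larger for binding than for agonism, say, but the average over this collection would still be what you set out to measure. So the pooling doesn't change my reading.

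The comparison itself is fair. Splits, protein information and tuning budgets match, five seeds guard against a lucky run, and pairing across a few hundred assays accounts for some series being much harder than others. With the interval well clear of zero, chance is a poor explanation for the difference.

You could conclude that the graph network predicts relative activity within held-out GPCR lead optimization assays better than this fingerprint model, by about 0.1 in mean correlation. Both are modest predictors in absolute terms, and an average advantage doesn't mean a win in every assay. I would write: "Under matched splits and tuning, the graph network outperformed the fingerprint model on this ChEMBL GPCR collection, with mean within-assay correlations of about 0.4 and 0.3, respectively," followed by the paired confidence interval and the number of assays.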